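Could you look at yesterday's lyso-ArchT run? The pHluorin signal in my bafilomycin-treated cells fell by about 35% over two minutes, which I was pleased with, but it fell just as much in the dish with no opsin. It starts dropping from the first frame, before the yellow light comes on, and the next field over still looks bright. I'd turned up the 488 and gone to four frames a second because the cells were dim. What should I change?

This is almost certainly photobleaching from the 488. The fall needs neither opsin nor yellow light, and it spares the next field. Any real acidification is buried underneath, so this run can't tell you whether ArchT worked.

For the next run:

1. Drop to one frame every five seconds, which alone cuts the dose twentyfold. Make sure the 488 is off between frames.

2. Turn the 488 back down and recover signal with 2 by 2 binning, your highest NA objective and phenol red-free medium. Find and focus cells using the red tag, if you have one, but keep it brief because that light also drives ArchT.

3. Tune the settings on the no-opsin dish until it loses less than about 5% over a full recording. Then use identical settings on fresh fields throughout.

4. Record one minute of baseline, two minutes of yellow light and three to five minutes of recovery. Real pumping should give a fall that begins with the yellow light and rebounds as protons leak out. Give the no-opsin dish the same yellow light.

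5. Find out why the cells were dim, since pHluorin should be fairly bright after bafilomycin. Add 20 to 50 mM ammonium chloride at pH 7.4 to a spare treated dish. Strong brightening means the lysosomes were still acidic, so try a fresh bafilomycin aliquot at 100 to 200 nM for one to two hours. Little change points to low expression, so choose brighter cells or improve the transfection.

For a quick confirmation, take 20 frames at yesterday's power over five seconds, then 20 over two minutes in a fresh field. Bleaching will give similar curves when plotted against frame number.

If it still bleaches, take just a few snapshots before, during and after stimulation. If the baseline is flat but ArchT does nothing, check its lysosomal localisation and the yellow power at the sample, then try adding 1 µM all-trans retinal beforehand.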